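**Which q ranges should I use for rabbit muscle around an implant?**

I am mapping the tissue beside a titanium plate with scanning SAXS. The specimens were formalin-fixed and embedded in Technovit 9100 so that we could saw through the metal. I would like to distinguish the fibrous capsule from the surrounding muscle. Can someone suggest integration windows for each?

For muscle, centre wide windows at about 1.4 times your native (1,0) and (1,1) positions, roughly 0.25 and 0.43 nm⁻¹, because the lattice survives but shrinks.

The capsule may have no usable peaks. This resin can erase collagen's D-period reflections, however tough the tissue is and however well they withstand ethanol alone. Sum the capsule's meridional profiles and check q = 2πn/D, with D around 64–67 nm. If nothing appears, identify the capsule by staining.

The evidence is sparse and bovine, so test both expectations on one rabbit slice.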